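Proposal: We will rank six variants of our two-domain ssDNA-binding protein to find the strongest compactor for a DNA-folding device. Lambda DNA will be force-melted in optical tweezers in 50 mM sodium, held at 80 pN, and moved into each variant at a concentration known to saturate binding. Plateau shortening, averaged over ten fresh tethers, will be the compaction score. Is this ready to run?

Review: Unequal affinity is the usual objection to such a ranking, but saturating every variant takes care of that.

My concern is that the score is the length of a loaded element with an unloaded one hanging beside it. Anything that fastens such a pair together divides the tension between them. Each then stretches less, and the assembly shortens even though the instrument reports the same total force.

After force-melting, one DNA strand is taut, while its complement usually stays attached, peeled and slack. A variant that links them would score well without folding anything. This is probably why melted duplex can overstate a protein's compaction about tenfold. You could end up building the device around your best strand linker and discarding your best compactor.

The plan therefore needs a load-sharing estimate and a true single strand. Fit bare ssDNA in your buffer to the extensible freely jointed chain, and subtract the extension at 40 pN from that at 80 pN. Expect about 0.60 − 0.55 = 0.05 nm/nt for complete coupling. A score near that makes coupling the leading explanation, and a lower one could still be partial coupling. Then attach both beads to one strand, digest the other with exonuclease, and test all six variants at the same force in the same buffer. Add forces down to about 10 pN, since tension suppresses compaction, and make the ranking from those single-strand measurements.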